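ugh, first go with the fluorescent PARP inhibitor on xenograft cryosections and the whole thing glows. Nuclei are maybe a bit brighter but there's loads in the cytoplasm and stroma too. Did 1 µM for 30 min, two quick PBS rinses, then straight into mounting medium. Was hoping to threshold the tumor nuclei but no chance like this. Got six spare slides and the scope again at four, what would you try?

My best bet is too much probe and too little washing, since these conjugates tend to stick to lipid and matrix. For four o'clock, I'd do this:

1. Stain three slides at 10, 50 and 200 nM for 30 minutes in PBS with 1% BSA, after blocking for 20 minutes in the same buffer.
2. Use two for competition at 50 and 200 nM, adding 10 to 20 µM unlabeled olaparib during both blocking and staining.
3. Leave the sixth without probe to check autofluorescence.
4. Wash all six three times for 10 minutes in PBS with 0.05% Tween-20, keeping the controls in separate jars. Counterstain with DAPI, rinse, and mount just before imaging, since the probe can diffuse off its target.
5. Image with identical settings, chosen on the 200 nM slide.

Pick the concentration with the best nuclear to cytoplasmic contrast that olaparib abolishes. Glow that survives competition is nonspecific, and if the blank matches it, it's autofluorescence. If everything is dim, restain at 200 nM with shorter washes. You could also soak the coverslip off today's slide and rewash it for an early clue.

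For analysis, segment on DAPI and measure probe intensity inside those masks, which tolerates much more background than direct thresholding. If nothing competes away, fall back on PARP1 immunofluorescence.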